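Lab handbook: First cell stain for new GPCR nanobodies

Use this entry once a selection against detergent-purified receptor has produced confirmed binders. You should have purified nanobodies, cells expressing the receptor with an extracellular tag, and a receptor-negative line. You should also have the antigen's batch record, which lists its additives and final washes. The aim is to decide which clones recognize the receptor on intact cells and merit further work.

A quick stain in buffer alone can mislabel extracellular binders as intracellular or useless. Some clones need a particular ligand in the pocket, often the purification drug, however thoroughly it was washed away.

1. Plate every clone against vehicle, all expression and purification ligands, an agonist, and two or more other antagonists varying in size and substituents. Variety matters because a clone can depend on a drug it never encountered. Vehicle and the exact purification ligand are the essential pair. Never substitute an analog, since one altered group can destroy binding.
2. Load cells with ligand for 30 minutes at 4°C to fill the pocket, starting at 10 µM. Calculate occupancy as L/(L + Kd), where L is the ligand concentration after dilution. Increase weak ligands to reach about 99%.
3. Mix in one volume of 500 nM nanobody and leave for one hour. This gives 250 nM nanobody and halves the ligand concentration.
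4. Supplement every wash, secondary stain, and acquisition buffer with saturating ligand, normally 5 µM. Otherwise the drug can dissociate and the nanobody can leave with it.
5. Gate on the separate surface tag, and treat receptor-negative controls with matching ligands. This separates binding from expression differences and drug artifacts. Provisionally accept fivefold over background in any condition.
6. Label hits ligand-independent, ligand-blocked, or ligand-dependent. Mark the remainder unassigned and stain permeabilized cells, because absent signal does not locate an epitope.
7. Verify dependent hits by titration with and without ligand. They are candidate allosteric modulators, so test function with their partner present. Measure radioligand dissociation as well, especially for tight ligands, because signaling may hide an effect.

Evidence on how often ligands rescue clones is thin, so let your paired wells answer that for your receptor. Expect fewer rescues without prior enrichment for extracellular binding and agonist competition. Truly cytoplasmic epitopes remain hidden on intact cells whatever ligand you add.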